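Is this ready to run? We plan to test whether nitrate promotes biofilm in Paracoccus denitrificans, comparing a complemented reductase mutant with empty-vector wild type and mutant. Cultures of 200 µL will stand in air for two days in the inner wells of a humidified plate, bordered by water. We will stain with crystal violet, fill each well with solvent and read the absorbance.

Best answer: Evaporation is the usual complaint, but your humidity and water border cover that. I'm more interested in your getting one number from two habitats. When only one contributor to a total responds, the others make the response look feeble, and opposing ones can erase it. Neuroscientists meet the extreme case when a neuron fires at two opposite points of a stimulus cycle, and its averaged timing suggests no response.

Your contributors are the ring at the waterline and the film on the oxygen-poor bottom. A heavy, indifferent ring could make nitrate seem irrelevant.

In Shewanella, biofilm driven by anaerobic respiration can form mainly on the bottom, and an empty plasmid can thicken the ring enough to conceal a twofold effect. For Paracoccus that is only a suspicion, so check it. Add plasmid-free wild type and mutant, with and without nitrate. Photograph the dried, stained wells from the side and below, and score ring and bottom separately before any solvent goes in.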